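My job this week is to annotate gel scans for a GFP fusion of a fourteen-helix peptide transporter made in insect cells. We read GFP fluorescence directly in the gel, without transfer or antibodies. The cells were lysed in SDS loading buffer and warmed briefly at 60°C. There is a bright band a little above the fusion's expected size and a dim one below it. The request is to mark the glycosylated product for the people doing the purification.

Skipping the blot doesn't undo what happened in the tube. With this many helices, SDS lysis and moderate heat can leave most of the protein as a neat aggregate only some 25% above the monomer. My dim band could be the glycosylated product, since hydrophobic helices often make proteins run fast.

I need a comparison lane: membranes solubilized overnight at 4°C in 1% dodecyl maltoside, clarified, then kept overnight in reducing SDS buffer without heat. If fluorescence shifts to the lower band there, I'll mark the upper as probable aggregate. If nothing changes, it may be real. Both labels stay putative meanwhile.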